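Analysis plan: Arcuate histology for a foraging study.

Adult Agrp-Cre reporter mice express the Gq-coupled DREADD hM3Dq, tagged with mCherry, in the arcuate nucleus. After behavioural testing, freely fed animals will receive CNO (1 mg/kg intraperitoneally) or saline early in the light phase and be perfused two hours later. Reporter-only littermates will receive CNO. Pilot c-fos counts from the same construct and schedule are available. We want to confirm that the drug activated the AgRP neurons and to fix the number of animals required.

Choice of endpoint: Counting c-fos can miss a working receptor when AgRP neurons are stimulated through Gs, which can phosphorylate CREB and promote feeding without detectably inducing c-fos. Our receptor couples to Gq, which depolarizes these cells and induces c-fos. We will therefore use c-fos as the primary endpoint in the usual way, and our pilot is a suitable basis for sample size.

1. We will take the pilot's CNO-minus-saline difference in percentage points as Δ and its between-mouse standard deviation as σ. Each group will contain 16(σ/Δ)² + 1 mice, rounded up, for approximately 80% power at two-sided α = 0.05. Because pilot estimates are imprecise, we will use cautious values and at least five mice per group.
2. Receptor-expressing mice will be randomized to treatment. Food will remain available until injection, since fasting also activates AgRP neurons, and handling will be identical across groups.
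3. Sections at matched arcuate levels will be immunostained for c-fos and mCherry. Every staining batch will contain all groups.
4. An observer blind to treatment will apply a fixed intensity threshold. Each mouse will contribute one value, calculated as 100 × (cells positive for c-fos and reporter) / (reporter-positive cells).
5. Exclusions will be limited to failed dosing, damaged tissue or missed viral injections, with targeting judged from the tag before unblinding. The c-fos count itself will never determine inclusion.
6. We will compare CNO with saline in receptor-expressing mice using Welch's t-test, and report the difference with its 95% confidence interval. A second comparison, against reporter-only mice given CNO, will test whether the response requires the receptor.

Interpretation: We expect an increase of tens of percentage points and will consider activation confirmed if the treated group exceeds both controls. If it does not, we will investigate expression, drug delivery and staining before interpreting the foraging data.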